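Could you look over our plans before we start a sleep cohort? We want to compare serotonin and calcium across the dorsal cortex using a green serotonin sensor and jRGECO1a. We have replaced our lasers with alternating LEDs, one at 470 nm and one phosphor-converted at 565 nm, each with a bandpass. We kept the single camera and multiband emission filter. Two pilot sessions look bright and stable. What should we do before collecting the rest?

Your new 565-nm source needs a precaution that the laser did not. It also produces light around 425 nm, potentially outside the range your bandpass blocks. That light can excite the serotonin sensor, whose emission would be counted as calcium. Bright, stable images do not exclude this.

Begin by checking the full LED and filter curves and adding a 450-nm longpass to that excitation arm. In an animal with only the green sensor, collect 565-nm frames before and after insertion. Any reduction beyond the expected transmission loss indicates leakage, in which case you should replace the pilots. How much to expect is poorly known, so do this on your own rig.

Afterward, calibrate with both purified proteins and a buffer blank over a range of powers and exposures. At your operating settings, the red protein's blank-subtracted slope of F470 against F565 gives C. If red fluorescence contributes appreciably to the serotonin frames, subtract C × F565 from them before calculating ΔF/F. Treat a negative notch at zero lag in the cross-correlation as a warning that C is too large.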